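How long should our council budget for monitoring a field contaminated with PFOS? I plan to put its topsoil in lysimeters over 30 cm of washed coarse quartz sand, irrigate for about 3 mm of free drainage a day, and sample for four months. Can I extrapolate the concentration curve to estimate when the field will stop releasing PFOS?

Best answer: Measure the sand's lag first. Drip PFOS, as dilute as your leachate, through small outlets with and without the bed at 3 mm daily. Compare the extra drainage needed for breakthrough with your total of about 360 mm.

Drained sand this thick retains PFOS. The main rise takes months to start and builds for over a year, so your curve could badly understate release.

If the lag is sizeable, try less sand or none in a small pilot, watching fines and wetness, since improvement isn't assured. Count PFOS extracted from the sand as released, and base no budget on that four-month extrapolation.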